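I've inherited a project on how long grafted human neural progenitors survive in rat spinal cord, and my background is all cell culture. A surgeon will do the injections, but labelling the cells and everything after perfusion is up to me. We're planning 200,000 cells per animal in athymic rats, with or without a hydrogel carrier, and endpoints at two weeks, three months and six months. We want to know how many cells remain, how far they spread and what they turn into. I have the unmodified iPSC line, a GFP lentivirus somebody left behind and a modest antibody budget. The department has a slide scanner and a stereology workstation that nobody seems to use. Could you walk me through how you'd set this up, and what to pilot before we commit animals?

I'd identify grafts by human nuclear antigen (HNA) staining and skip the GFP, which can silence over months.

- Pilot antibodies on fixed cell pellets and rat cord, and check viability after needle passage with and without gel. Then rehearse everything in three or four rats for two weeks.
- Budget eight to ten rats per group per endpoint, randomised.
- Perfuse with 4% paraformaldehyde, postfix overnight, cryoprotect in 30% sucrose and cut ordered 40 µm transverse sections.
- Count HNA nuclei blind in every sixth to twelfth section using the workstation's optical fractionator. Map spread with the scanner.
- Pair HNA with NeuN, SOX9, OLIG2 and Ki67, confirming overlap by confocal. SOX9 also marks progenitors, so add human-specific GFAP for astrocytes.

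Bank spare sections for repeats.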